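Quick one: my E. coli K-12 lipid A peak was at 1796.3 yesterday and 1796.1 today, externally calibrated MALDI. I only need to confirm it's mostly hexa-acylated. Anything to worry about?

No, a shift of 0.2 is ordinary with external calibration. Both readings match hexa-acylated, bis-phosphorylated lipid A, expected at m/z 1796.2 in negative mode, and gaining or losing an acyl chain would move the peak by roughly 180 to 240.

If that peak dominates those near 1360 (tetra-acylated), 1570 or 1586 (penta-acylated) and 2034 (hepta-acylated), you can report the sample as predominantly hexa-acylated without a rerun. Any peaks near 1716 (one less phosphate) or 1818 (sodium adduct) also count as hexa-acylated.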